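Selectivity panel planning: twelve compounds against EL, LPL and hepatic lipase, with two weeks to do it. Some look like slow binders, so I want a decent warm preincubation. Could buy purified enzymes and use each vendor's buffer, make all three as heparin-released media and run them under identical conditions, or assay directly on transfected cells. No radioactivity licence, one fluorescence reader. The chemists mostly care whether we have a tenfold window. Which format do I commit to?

Commit to heparin-released media for all three. Matched conditions make a tenfold window believable, whereas different vendor buffers can shift free compound concentrations, and cells keep secreting fresh enzyme during preincubation.

Transfect HEK293 cells, including a mock, and release into serum-free medium with about 10 U/ml heparin for 30 minutes. Also collect an EL batch in 0.1 U/ml for 24 hours. Chill, clarify and freeze single-use aliquots at -80°C. Use a quenched fluorescent phospholipid for EL and a fluorogenic triglyceride for LPL and hepatic lipase, keeping buffer, albumin and DMSO identical.

The catch is that EL and LPL can lose much of their activity while warm, and although heparin stabilises LPL, around 1 U/ml can speed EL's decay. First hold each enzyme for 0, 15, 30 and 60 minutes at 25 and 37°C, then choose the warmest shared condition that leaves roughly 70% activity. Use whichever EL batch lasts longer, matching heparin between compound and control wells. I would plan on 30 minutes at 25°C until you know.

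Spend week one on that and enzyme production. In week two, run ten-point, threefold dilutions in duplicate on two days, with orlistat as a positive control. Subtract mock and normalise to equally aged DMSO wells. Include a no-preincubation arm to expose slow binders, and retest anything with a five- to twentyfold window at equal heparin across enzymes.

Order purified LPL now as a fallback for poor expression, and use it in your common buffer plus mock medium. Save cells for confirming the winners.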